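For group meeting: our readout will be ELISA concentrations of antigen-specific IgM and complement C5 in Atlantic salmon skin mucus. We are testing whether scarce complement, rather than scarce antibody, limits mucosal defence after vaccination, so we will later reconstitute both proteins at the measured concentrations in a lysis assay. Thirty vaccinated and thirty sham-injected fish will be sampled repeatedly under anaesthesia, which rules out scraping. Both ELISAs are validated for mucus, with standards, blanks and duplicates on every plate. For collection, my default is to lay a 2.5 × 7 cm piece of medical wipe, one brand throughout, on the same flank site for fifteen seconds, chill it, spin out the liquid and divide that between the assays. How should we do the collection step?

A wipe makes sense for repeated sampling, since it should disturb the skin much less than scraping. Fixing the brand, site and contact time limits variation, and the sham fish experience the same anaesthesia and handling. Surface water could dilute the sample, but it would dilute both proteins together, so that alone wouldn't reverse which looks scarce.

What we measure, though, is whatever comes back out of the wipe. Absorbent collection works well for comparing one protein between groups, because a constant fractional loss cancels. Here we're comparing two different proteins and then rebuilding their absolute concentrations in a lysis assay, so nothing cancels. We need the wipe to release both faithfully.

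Can we assume it does? That's a lot of fibre surface for a small volume of liquid, and proteins differ in how strongly they adsorb. IgM might stay behind with the mucins. C5 might stick too, and if the wipe is cellulose-based, it could activate complement and consume C5. Chilling would slow activation but wouldn't prevent adsorption. I don't know which protein would suffer more, but losing C5 preferentially would manufacture exactly the complement shortage we're looking for, and the lysis assay would then appear to confirm it.

Would the ELISA validation catch this? No, because the standards and blanks enter after collection. Using one brand just makes any bias consistent. So this risk stands, and we can't correct it afterwards without knowing the recoveries.

I'd therefore run one recovery test before sampling the sixty fish. Collect mucus without an absorbent from a few spare vaccinated fish, for instance by letting it drain into a polypropylene tube, then pool and split it. Put realistic volumes through the full wipe, chill and spin procedure, hold matched aliquots without a wipe for the same time, and assay both proteins at a couple of dilutions. If both recoveries are high and similar, use the wipe as planned. Otherwise, switch to a low-binding synthetic collector that passes the same test.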